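Extraction into ethyl acetate is meant to collect bacterial surfactants from culture fluid for weighing. At the wrong acidity, a layer forms between the liquids and probably traps product, so the weight understates production. In general, whatever stops partway through a transfer is missed by measuring only the destination.

**Exercise.**

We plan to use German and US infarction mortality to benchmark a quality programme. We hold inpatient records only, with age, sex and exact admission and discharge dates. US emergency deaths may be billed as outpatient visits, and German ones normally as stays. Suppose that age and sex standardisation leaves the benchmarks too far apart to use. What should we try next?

**Solution.** Admission is also a transfer that some never complete. US inpatient records correspond to the extract, and emergency deaths to the stranded product. The US benchmark will be too low, making the German one seem unduly poor.

Billing determines whether early deaths appear, and standardisation cannot restore absent patients. A chemist can keep the middle layer, but we lack the emergency records, so we must trim both countries alike. Remove every stay with identical admission and discharge dates, survivors included. Divide the remaining deaths by the remaining cases, standardise again, and report both versions. Expect a smaller gap, and label the new benchmarks as excluding same-day stays, since they understate absolute mortality.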